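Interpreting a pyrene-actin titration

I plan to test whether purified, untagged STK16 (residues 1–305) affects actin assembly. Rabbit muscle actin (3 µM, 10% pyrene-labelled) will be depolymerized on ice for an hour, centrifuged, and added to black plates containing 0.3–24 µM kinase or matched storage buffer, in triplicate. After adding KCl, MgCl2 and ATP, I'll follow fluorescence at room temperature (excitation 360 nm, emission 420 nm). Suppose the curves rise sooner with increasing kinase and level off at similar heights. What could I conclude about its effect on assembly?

I first want to know whether the fluorescence is really reporting filaments. Pyrene-actin brightens strongly on polymerization, but a binding protein can alter its brightness, and 24 µM kinase could scatter light if it aggregates. To mimic earlier assembly, though, either effect would have to develop over minutes and then leave no trace in the final signal. An added signal or a change in filament brightness should shift the plateau with dose, so similar plateaus make this an unlikely explanation.

Next I wonder about what arrives with the kinase. Salt and glycerol affect nucleation, and the highest dose could bring in a fair amount of both. Matched storage buffer covers that, provided its total volume is the same across wells. The actin has also been depolymerized and spun, and any remaining seeds would be shared with the controls. With no tag, I needn't worry about tag-driven dimerization or charge effects.

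Could the kinase use up the ATP? Autophosphorylation at a few sites would consume some tens of micromolar at the top dose, against the several hundred or more normally supplied. Severe depletion would also tend to destabilize actin monomers, which fits poorly with faster assembly to the same endpoint.

I would therefore conclude that the STK16 preparation accelerates actin assembly in vitro in a concentration-dependent way, without appreciably changing the final amount of polymer. I'd quantify that with half-times and maximum slopes against kinase concentration. Since the critical concentration is only roughly 0.1–0.2 µM out of 3 µM actin, modest changes in it could go unseen. A shorter lag suggests enhanced nucleation, although faster elongation or severing could contribute, and these curves don't show whether phosphorylation is involved. Seeded elongation assays and a kinase-dead variant would address those questions of mechanism.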